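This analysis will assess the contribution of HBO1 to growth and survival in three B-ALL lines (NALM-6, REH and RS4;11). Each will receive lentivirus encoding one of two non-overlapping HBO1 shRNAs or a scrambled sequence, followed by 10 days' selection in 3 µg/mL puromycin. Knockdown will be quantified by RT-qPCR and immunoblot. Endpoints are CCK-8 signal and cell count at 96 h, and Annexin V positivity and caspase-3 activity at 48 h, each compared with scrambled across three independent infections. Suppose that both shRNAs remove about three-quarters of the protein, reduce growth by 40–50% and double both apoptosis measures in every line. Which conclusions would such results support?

Knockdown experiments rely on the phenotype following the intended target rather than the hairpin sequence. Off-target silencing is possible, and a scrambled control cannot exclude it. However, it depends largely on each hairpin's seed sequence, so two non-overlapping hairpins should affect largely different unintended genes. To explain these results, both would have to cause similar growth loss and apoptosis by coincidence in all three lines. That is much less likely than an effect of their shared, confirmed depletion of HBO1.

The assays also need to suit the material. CCK-8 assumes that metabolic signal tracks cell number, and Annexin V assumes that exposed phosphatidylserine indicates death, which is not always true of B-lineage cells. Here direct counts check the former and caspase-3 activity checks the latter. Suspension growth poses no difficulty, since CCK-8 needs no washing and these cells need no damaging detachment.

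Ten days of selection could enrich cells that tolerate knockdown. That would tend to understate the effect, and the measured loss of three-quarters of the protein shows that substantial depletion was achieved. Puromycin and transduction stress are shared with the scrambled control.

The results would support the conclusion that HBO1 contributes to both growth and survival in NALM-6, REH and RS4;11 in culture, with partial depletion reducing growth by 40–50% and increasing apoptosis. Rescue with shRNA-resistant HBO1 would strengthen an already sound inference. The data would not establish that acetyltransferase activity is responsible, that apoptosis explains the whole growth deficit, or that normal B-cell precursors are less dependent.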